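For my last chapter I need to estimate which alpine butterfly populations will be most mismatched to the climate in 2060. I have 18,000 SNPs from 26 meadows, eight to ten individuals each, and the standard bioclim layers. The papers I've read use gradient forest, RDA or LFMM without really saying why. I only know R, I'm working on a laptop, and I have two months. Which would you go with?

I'd use RDA. It runs in minutes in vegan, suits adaptation spread across many loci, and takes you from candidate SNPs to offsets in one framework. Capblancq and Forester's 2021 guide to RDA in landscape genomics comes with R code you can adapt.

1. Calculate allele frequencies per meadow, dropping SNPs with minor allele frequency below 0.05 or over 20% missing data.
2. Choose three or four biologically sensible variables correlated below about 0.7, since 26 sites won't support many more in one model. Check that grid cell elevations roughly match your meadows.
3. Fit with and without two or three structure PCs as conditions, because correction can remove real elevational adaptation. Take SNPs loading beyond three standard deviations as candidates, and refit on those.
4. Calculate offsets for three to five climate models and two emissions scenarios. Use one data source throughout, and scale future layers with the baseline means and standard deviations.
5. Drop each meadow in turn and report those that consistently rank highest, as relative mismatch.

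LFMM, through genetic.gap in LEA, makes a quick cross-check and is the better main method if structure is strong. Like RDA, it fits variables jointly, so correlated ones can get noisy effects. If you need to keep several correlated likely drivers, also run lfmm2 once per variable and stack the effect sizes into one matrix for the geometric offset. The benefit is unproven on real data, so treat rankings that disagree as uncertain.

Gradient forest is better for threshold responses, but 26 small samples define those poorly. Allow three weeks for RDA and one for the cross-check, leaving a month to write.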